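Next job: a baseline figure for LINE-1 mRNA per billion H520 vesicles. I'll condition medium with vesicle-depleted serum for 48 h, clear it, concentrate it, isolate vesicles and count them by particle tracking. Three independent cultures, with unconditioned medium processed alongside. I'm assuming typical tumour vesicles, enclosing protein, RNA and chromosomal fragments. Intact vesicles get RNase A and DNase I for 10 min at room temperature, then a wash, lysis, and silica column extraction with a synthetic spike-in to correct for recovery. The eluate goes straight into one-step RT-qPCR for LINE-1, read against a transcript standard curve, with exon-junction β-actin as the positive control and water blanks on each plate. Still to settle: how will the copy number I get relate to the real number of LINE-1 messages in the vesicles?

Nucleases cannot cross an intact membrane, so the DNase step removes external DNA and spares the enclosed chromosomal fragments. Lysis releases these, and silica columns carry some DNA into the eluate. One-step RT-qPCR then amplifies both DNA and cDNA. LINE-1 has no junction to tell them apart, and with roughly half a million copies per haploid genome, even a picogram of DNA can supply hundreds to thousands of targets, depending on the amplicon.

My copy number will therefore overestimate the real messages, possibly by orders of magnitude, and could be almost entirely DNA. None of the planned controls would reveal this. Junction-spanning β-actin ignores genomic DNA, the spike-in only tracks recovery, and the water and unconditioned medium lack H520 vesicles.

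I'll add DNase after extraction and run a no-RT reaction for every sample, repeating digestion until it trails the RT reaction by at least five cycles (about 3% DNA contribution). An RNase-treated eluate should lose the signal. Only the RT-dependent copies will go into the baseline, reported as LINE-1-containing RNA, since host transcripts also carry LINE-1 fragments.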